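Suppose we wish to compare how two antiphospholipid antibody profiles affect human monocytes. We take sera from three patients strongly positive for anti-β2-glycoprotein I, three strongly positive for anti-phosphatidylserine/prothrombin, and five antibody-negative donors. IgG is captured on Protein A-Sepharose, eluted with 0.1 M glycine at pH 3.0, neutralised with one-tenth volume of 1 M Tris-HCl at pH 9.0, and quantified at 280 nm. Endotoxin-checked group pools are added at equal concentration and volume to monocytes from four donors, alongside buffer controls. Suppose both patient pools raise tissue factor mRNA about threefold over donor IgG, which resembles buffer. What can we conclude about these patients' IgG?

Protein A holds IgG by its Fc region, and mild acid releases it. Antibodies generally tolerate a brief spell at pH 3.0 followed by neutralisation, so the eluates should keep their binding properties.

Could the acid nevertheless have destroyed patient specificities or made ordinary IgG sticky? Lost binding would tend to weaken the patient response, yet both pools are active. Newly acquired reactivity, if it drove the response, should also appear in donor IgG, which went through the same elution and behaves like buffer. Acid treatment is therefore an unlikely explanation for the difference, and matched dosing and endotoxin checks cover the other usual ones.

We can conclude that pooled IgG from each patient group stimulates human monocytes to raise tissue factor mRNA about threefold, an activity that pooled donor IgG lacks. The two profiles have similar effects at this concentration. The finding applies to the total IgG in each pool, and it fits the idea that antiphospholipid antibodies promote thrombosis partly by inducing monocyte tissue factor.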